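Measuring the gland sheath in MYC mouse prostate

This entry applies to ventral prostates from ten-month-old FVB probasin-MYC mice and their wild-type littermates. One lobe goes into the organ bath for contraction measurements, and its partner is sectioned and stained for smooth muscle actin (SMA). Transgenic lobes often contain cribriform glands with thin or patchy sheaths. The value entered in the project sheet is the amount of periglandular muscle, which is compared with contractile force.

1. Use the SMA slides as they are. Basal stains are needed when missing muscle is taken as evidence of invasion, since cribriform glands can lose their sheath while still in situ. Here the quantity wanted is the muscle itself, which SMA shows directly.

2. Exclude blood vessels, because their walls also stain.

3. Divide periglandular SMA-positive area by tissue area, using one threshold throughout so that animals are comparable.

4. Include poorly sheathed glands, since omitting them would overstate the muscle, and pair each animal's value with its force reading.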